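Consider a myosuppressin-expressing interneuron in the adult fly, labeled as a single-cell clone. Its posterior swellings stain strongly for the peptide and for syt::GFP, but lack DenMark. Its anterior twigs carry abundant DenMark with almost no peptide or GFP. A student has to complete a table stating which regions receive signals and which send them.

**1. Do the bright swellings justify entering "no output" for the twigs?**

They do not. Here syt::GFP coincides with peptide, so it may chiefly be showing dense-core vesicles. Classical transmitter is stored in small clear vesicles, often in different places, and nothing yet shows that this pool is detectable. The student should enter likely peptide release for the swellings, and input with unresolved synaptic output for the twigs.

**2. Which experiment would be most informative next?**

The student should express nsyb::GFP and compare it with peptide staining in the same regions. Twigs bearing DenMark and nsyb::GFP puncta without peptide probably both receive and make synapses. Twigs negative for both vesicle reporters can reasonably be scored as input.

**3. What would confirm output, and why is confirmation needed?**

Serial-section immunogold electron microscopy should show an identified twig with clustered clear vesicles or a dense bar opposite a postsynaptic thickening. Fluorescence is only suggestive, because the reporters' preferences were inferred from one cell class. Peptide-poor twigs often escape gold labeling, so finding few synapses need not mean that few exist.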